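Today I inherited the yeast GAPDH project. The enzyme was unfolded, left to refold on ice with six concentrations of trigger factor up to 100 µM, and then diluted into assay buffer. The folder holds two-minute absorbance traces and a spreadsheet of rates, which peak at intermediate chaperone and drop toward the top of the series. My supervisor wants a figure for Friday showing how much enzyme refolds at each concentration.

Before I plot that drop, I should ask what two minutes can see. Only assembled enzyme makes NADH. A subunit could be practically native on trigger factor and still stay silent for ten minutes or more, because rebinding competes with finding partners. That delay grows with chaperone and could pass for failed folding.

So I need fresh, longer traces. I will try 45 minutes on the 100 µM sample and keep going if it is still accelerating. Then I will run everything with matched enzyme and dilution and ample substrate, reading from the moment of mixing.

A moving window will locate each curve's steepest sustained straight section. With those slopes, my yield is 100 × (sample − blank)/(native − blank). Extending each line back to the starting absorbance gives the lag, which gets its own panel. If substrate runs low first, I can only claim a minimum yield.

Some decline may survive, since delayed assembly is not known to explain all of it. I will test my interpretation by raising enzyme and chaperone together, which should shorten the lag.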